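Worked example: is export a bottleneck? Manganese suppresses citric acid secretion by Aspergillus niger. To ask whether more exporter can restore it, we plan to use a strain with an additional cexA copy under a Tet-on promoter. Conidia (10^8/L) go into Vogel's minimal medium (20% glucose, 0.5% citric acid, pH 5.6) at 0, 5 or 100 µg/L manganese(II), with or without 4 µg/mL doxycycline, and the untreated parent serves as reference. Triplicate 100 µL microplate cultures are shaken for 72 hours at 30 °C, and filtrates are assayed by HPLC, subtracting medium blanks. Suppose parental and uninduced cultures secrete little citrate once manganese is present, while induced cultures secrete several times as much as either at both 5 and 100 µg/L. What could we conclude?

Let's list what separates an induced well from its comparators. It should have more CexA, but it also contains doxycycline, which the parent never sees. Tetracyclines bind metals, so could we simply be recreating manganese deficiency? We have roughly 8 to 9 µM doxycycline against 0.09 or 1.8 µM manganese, which looks sufficient until we add the medium's roughly 26 mM citrate. That is a competing chelator in about 3,000-fold excess. Magnesium also competes for the drug, which binds metals poorly at acidic pH. Doxycycline would have to withhold over 95% of the manganese just to bring 100 µg/L down to the still suppressive 5 µg/L, and that is implausible here. A parent plus doxycycline well would be a tidy addition, but we'd expect it to stay low.

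Next, does the blank really cancel? We start with 5 g/L citrate, and 100 µL cultures can lose appreciable water over three days. A 10% evaporation mismatch would create roughly 0.5 g/L of apparent product, and the fungus may also consume some citrate. These effects make the exact fold change uncertain when the controls are near zero. To create the whole pattern, though, the gain would have to be small and the error would have to follow induction at both manganese levels. Likewise, extra biomass would need to be severalfold, which we have no reason to expect from this dose of doxycycline.

So we can conclude that inducing additional cexA increases citrate secretion despite otherwise suppressive manganese, supporting export capacity as a bottleneck under these conditions. Comparing absolute titres with the zero-manganese cultures tells us whether the rescue is partial or complete. The result does not by itself show that manganese represses native cexA transcription, or that export is the only step it affects.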